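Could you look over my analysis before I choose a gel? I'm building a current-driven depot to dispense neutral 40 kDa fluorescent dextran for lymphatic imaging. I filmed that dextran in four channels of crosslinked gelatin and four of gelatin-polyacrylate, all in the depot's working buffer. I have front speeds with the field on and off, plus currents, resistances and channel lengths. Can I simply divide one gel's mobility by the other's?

Yes, go ahead. Such ratios can mislead when a tracer stands in for cargo of another size, because larger molecules may slow down in gelatin while speeding up in an anionic blend. Findings on that vary, so test it if you ever change cargo. Here you filmed the very molecule you will dispense, and any size effect is already included.

For each channel, calculate the field as E = IR/L and mobility as (v_on − v_off)/E. Average within each gel, divide, and report the ratio with its uncertainty for 40 kDa dextran. You need no additional tracers.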